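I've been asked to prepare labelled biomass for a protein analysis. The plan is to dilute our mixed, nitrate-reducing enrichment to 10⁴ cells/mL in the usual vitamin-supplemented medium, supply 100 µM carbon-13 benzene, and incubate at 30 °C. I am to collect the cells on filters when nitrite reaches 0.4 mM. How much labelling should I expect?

The harvest rule assumes that all of an observed change belongs to the process I care about. If anything else produces that change, I will think the process further along than it is. Pharmacologists meet this when they count a drug's disappearance from liver preparations as metabolism: much can vanish without it, in amounts that differ unaccountably between preparations. My mechanism would be different, but the bookkeeping is the same.

Here the change is nitrite, which community members can make without degrading benzene. On paper, 0.4 mM means that roughly 30–40% of the label has been used. In practice, I could filter plenty of unlabelled cells and wrongly decide that they cannot assimilate benzene.

So I expect little or no labelling. After this much dilution, growth and around 0.5 mM nitrite can precede any benzene use, probably fuelled by vitamins and other additives. Nitrite slows when degradation comes. That concentration rests on one enrichment, so simply raising my threshold won't do. I'll set up spare bottles and inoculated benzene-free controls, follow each bottle by gas chromatography, and harvest individually once most of its benzene has gone.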